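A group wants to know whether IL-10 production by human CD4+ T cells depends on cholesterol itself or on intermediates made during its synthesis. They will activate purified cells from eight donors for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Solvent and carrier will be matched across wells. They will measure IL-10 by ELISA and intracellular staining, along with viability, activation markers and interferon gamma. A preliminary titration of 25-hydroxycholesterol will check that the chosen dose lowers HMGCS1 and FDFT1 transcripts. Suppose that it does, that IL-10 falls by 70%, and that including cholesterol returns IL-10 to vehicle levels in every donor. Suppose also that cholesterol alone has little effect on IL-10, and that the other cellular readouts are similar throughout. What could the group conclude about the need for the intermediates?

The argument from rescue depends on cholesterol replacing the end product while synthesis stays suppressed. If IL-10 returns although the intermediates remain scarce, their scarcity cannot have caused its fall. How much of that would the group have shown?

I am not much troubled by toxicity or a general failure of activation, because viability, activation markers and interferon gamma hold steady. Rescue in all eight donors makes chance unlikely. Cholesterol alone does little, which argues against an independent boost that happens to offset the inhibition. Nor can cells turn cholesterol back into its precursors, and its usual feedback should suppress their synthesis further.

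However, the evidence for suppression comes from a titration of 25-hydroxycholesterol alone, while the conclusion rests on wells containing both sterols. They are added together, and soluble cholesterol supplies a large pool of lipid that could alter how much oxysterol enters cells or reaches the endoplasmic reticulum. Matching the carrier controls for the carrier's own effects, but leaves this interaction open. I cannot assume that cholesterol's feedback would maintain the block, because it is a much less potent suppressor when supplied from outside.

If cholesterol simply blunted the oxysterol's action, synthesis would resume, the intermediates would return, and IL-10 would recover in every donor. Cholesterol alone would still do little. The group would see exactly these results even if IL-10 depended entirely on an intermediate. A true requirement for cholesterol is quite plausible, but I cannot separate the two explanations with these measurements.

I would conclude only that cholesterol prevents the oxysterol's effect on IL-10, leaving the need for intermediates unresolved. To go further, I would measure HMGCS1 and FDFT1 in all four conditions of the main experiment. If they rebound with IL-10, the rescue cannot exclude the intermediates. If they stay low, I would be reasonably confident that cholesterol was the limiting factor, although residual synthesis could still supply intermediates needed in small amounts.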